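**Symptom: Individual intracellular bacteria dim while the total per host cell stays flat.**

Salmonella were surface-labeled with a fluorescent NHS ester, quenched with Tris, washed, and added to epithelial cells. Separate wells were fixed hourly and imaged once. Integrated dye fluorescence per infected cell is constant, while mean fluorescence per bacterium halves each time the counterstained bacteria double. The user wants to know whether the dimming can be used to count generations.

**Action:** The usual first move is to read the dimming as dilution by division, and that is correct here. Subtract background and calculate generations as n = log₂(F₀/Fₜ), where F₀ and Fₜ are the mean integrated fluorescence per bacterium at the start and at time t. The doubling time is t/n. Use only time points at which the bacteria remain clearly above background.

**Reason:** A flat total can deceive when the label is a metabolic substrate, such as a clickable D-Ala-D-Ala analogue. Bacteria can keep incorporating retained dipeptide after washing, which masks rapid wall turnover. Such experiments call for a chase under a reversible synthesis inhibitor and a washout to check for returning signal.

This label was attached chemically, and the remaining NHS ester was quenched before infection. No reactive dye remains, and biosynthesis cannot install the spent dye. With no route for resupply, the constant total represents the original label, shared among more bacteria. An inhibitor chase would add nothing to the generation count.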